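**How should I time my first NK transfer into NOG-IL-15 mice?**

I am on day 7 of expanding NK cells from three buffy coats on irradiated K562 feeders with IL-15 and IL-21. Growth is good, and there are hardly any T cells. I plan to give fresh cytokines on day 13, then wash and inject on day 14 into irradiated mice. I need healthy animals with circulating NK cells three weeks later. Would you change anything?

**Best answer:** Take the cytokines away for the last two to four days. For your schedule, wash on day 12, replate at about one million cells per mL in RPMI with 10% serum, and skip the day 13 boost. Grow extra to allow for losses.

Cells stimulated right up to injection can make irradiated recipients lose weight within 24–48 hours, alongside a rise in human IFN-γ. This usually passes, but with certain donors it is drastic. A final wash does not switch the cells off, and your low T-cell content only guards against later graft-versus-host disease. Rested cells seem to engraft and mediate antibody-dependent killing just as well, with the mouse supplying their IL-15.

Give 0.9 Gy on day 10. Before injecting ten million cells intravenously, verify that CD69 has dropped while viability, CD16, NKp46 and NKG2D have held.

This comes from one laboratory, so try each donor in a few mice first. Record baseline and daily weights, follow your humane endpoints, measure early plasma IFN-γ, and count human CD45⁺CD56⁺ cells at week three. If weight still falls, rest for four days or switch donors.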